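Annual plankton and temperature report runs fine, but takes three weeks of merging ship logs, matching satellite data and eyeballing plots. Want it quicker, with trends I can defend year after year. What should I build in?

Build one scripted pipeline, in R or Python, that runs from untouched raw files to the finished report and shows you only the records needing a decision. Start with the merging, which is probably where most of the time goes.

1. Give ships one log template, and write an importer for each older format. Standardise to UTC, decimal degrees and unique sample IDs, and keep zeros distinct from missing counts. Match species names to WoRMS IDs.

2. Replace most of the eyeballing with automatic flags for duplicates, positions on land, impossible ship speeds and values unusual for that place and month. Record your decisions in a corrections file that the script applies, so you make each only once.

3. Script the satellite matching, for example through ERDDAP, using one consistent long record. Daily OISST suits open water, but its quarter-degree grid is coarse near coasts, where a finer product such as ESA CCI is better. Save the extracts and version, and flag differences from ship temperatures above about 1°C.

4. Fix the regions, seasons, baseline period and a handful of headline indicators in advance. Calculate anomalies by small area (grid cell for temperature) and month, logging plankton abundance, so that changes in sampling are less likely to look like trends. If coverage is very patchy, use a GAM with season and location terms instead.

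5. Fit trends to annual values, allowing for autocorrelation, and report change per decade with a 95% interval. Emphasise the size, since retesting every year will eventually produce chance significance. Automatically rerun without each ship and without the end years.

6. Fit the same trend model to satellite temperatures at your sampled positions and dates, and to each region's full grid. Shifting routes can hide or exaggerate warming, especially offshore, even after adjusting for latitude and month. If the slopes differ, refit on consistently sampled cells. If they still differ, report plankton trends for the sampled waters only, without attributing them to regional warming.

7. Keep a log of changes in gear, ships, routes and analysts, mark them on the plots, and overlap old and new methods whenever you can.

8. Generate the report with Quarto, keep the code in Git, lock package versions and archive each year's inputs. Include a comparison showing how much any trend moved because of new data and how much from revisions.

Reproduce last year's report before changing any methods. Expect a few weeks of setup, then a few days annually.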